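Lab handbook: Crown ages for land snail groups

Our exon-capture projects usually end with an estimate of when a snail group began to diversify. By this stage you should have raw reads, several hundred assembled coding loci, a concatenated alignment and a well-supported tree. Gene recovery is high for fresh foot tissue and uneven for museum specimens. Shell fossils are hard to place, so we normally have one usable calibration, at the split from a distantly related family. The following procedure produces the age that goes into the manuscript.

1. Align identical loci and samples with our usual aligner and a codon-aware one. Crown age is roughly calibration age × crown depth / calibrated node depth, in substitutions per site, so processing can move it without changing relationships.
2. Filter both alignments at about 15%, 50% and 80% of genes per snail, keeping the taxa that define both nodes. Patchy specimens can distort those depths.
3. For all six matrices, re-estimate branch lengths, cross-validate treePL smoothing and date bootstraps under one fixed calibration. Bootstrapping just one matrix misses processing effects, which can reach tens of percent. Date mitochondrial genes separately, since their rates differ.
4. Where intervals fail to overlap, compare depth ratios and inspect outgroup alignments and long tips. Change one step at a time and repeat on shared taxa, because filters also alter sampling.
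5. Vary the calibration age and clock model for the best-quality, youngest and oldest versions, since these add uncertainty.
6. Tabulate all ages and intervals, and lead with their spread, labelled a sensitivity range. Evidence on typical shifts is thin, so only these runs show how stable your group's age is.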